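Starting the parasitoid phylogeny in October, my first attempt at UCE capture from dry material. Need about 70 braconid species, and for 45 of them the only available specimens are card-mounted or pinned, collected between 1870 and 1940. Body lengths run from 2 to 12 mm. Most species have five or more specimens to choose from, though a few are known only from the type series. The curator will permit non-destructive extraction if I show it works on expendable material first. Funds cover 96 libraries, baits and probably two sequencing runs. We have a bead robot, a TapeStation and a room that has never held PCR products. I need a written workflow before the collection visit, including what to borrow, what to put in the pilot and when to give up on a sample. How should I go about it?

Pilot 16 libraries, leaving 70 for species and ten for repeats and blanks. Use 14 expendable specimens spanning your ages, sizes and mounts, plus two blanks, photographing before and after for the curator. Borrow three per species, favouring younger, well-preserved specimens, and leave types until last. Include small individuals, which can give better libraries, possibly because they dry before much decay sets in. Evidence for this is mixed, so check by piloting small and large wasps from the same series.

In the clean room, soak whole wasps overnight in proteinase K buffer at about 50°C, rinse in ethanol and remount. Purify with beads tuned for short fragments, skip shearing, and build single-stranded, uniquely dual-indexed libraries. Capture with Hymenoptera baits at 60 to 62°C for 24 hours, pooling four to eight similar libraries.

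Spend run one on the pilot. Undetectable DNA can still work, but switch specimens if libraries are only dimer, or give under roughly 100 loci with high duplication.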